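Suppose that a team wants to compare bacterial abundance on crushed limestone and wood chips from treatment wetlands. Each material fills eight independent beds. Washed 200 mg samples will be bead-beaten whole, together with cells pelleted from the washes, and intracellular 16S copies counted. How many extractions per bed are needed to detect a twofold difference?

Pseudoreplication is the usual concern, but eight independent beds per material take care of it.

Notice instead that the materials being compared also enter the extraction. Whenever the background differs between groups, recovery may differ with it, and replication cannot average that bias away. Solids may retain a released target or shelter its source, though these explanations remain tentative.

If limestone suppresses recovery more than wood does, equally populated beds could show a convincing twofold difference. Neither material's behaviour can be assumed, and reports from different labs conflict.

The replicate count must therefore wait. Solids can remove more intracellular DNA than their attached cells provide, as can happen with sediment at normal kit loads, yet be helpful in compost. Spike each material with known numbers of gram-positive and gram-negative cells. Wash, remove solids at 500×g, and pellet cells at 10,000×g. Extract the pellet, solids and combination in replicate with constant buffers, measuring native 16S too. Recovery is copies in the whole eluate divided by copies added. Wherever the combination falls below the pellet alone, extract the two separately. Then use the chosen methods' recoveries to judge bias, and their scatter to set the number of extractions.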